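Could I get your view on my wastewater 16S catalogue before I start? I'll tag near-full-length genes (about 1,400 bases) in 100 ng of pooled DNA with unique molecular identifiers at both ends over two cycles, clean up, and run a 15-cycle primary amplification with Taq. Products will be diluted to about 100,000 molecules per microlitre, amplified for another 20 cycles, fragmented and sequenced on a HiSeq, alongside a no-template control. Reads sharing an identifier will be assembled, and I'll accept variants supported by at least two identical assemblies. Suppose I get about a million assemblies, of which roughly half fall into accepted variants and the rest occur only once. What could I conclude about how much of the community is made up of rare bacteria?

Consider what happens to one tagged 16S molecule. It is copied during tagging and then passes through 15 cycles with Taq, so its descendants carry the same identifiers but accumulate different mistakes. If many descendants were sequenced, their consensus would remove most of those mistakes. The dilution comes first, however. An input of 100 ng holds roughly tens of millions of 16S copies, and only about a million amplified molecules go on to yield assemblies. Most surviving identifiers are therefore represented by a single descendant. Its errors are inherited by everything made in the next 20 cycles, so the consensus corrects later errors while faithfully preserving the earlier ones.

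The size of this effect can be estimated. A typical surviving strand has been through roughly eight to ten copying events. At roughly 2 to 10 errors per 100,000 bases per copy, a 1,400-base gene acquires about 0.2 to 1.4 errors, leaving roughly 20 to 75% of assemblies with at least one. Because these are scattered over thousands of possible changes, many will be unique. That is enough to account for much, or even nearly all, of the singleton half.

The same process affects rare bacteria. If half the assemblies are correct, a variant sampled twice has only a one in four chance of providing two correct copies, whereas one sampled twenty times will almost certainly pass. The very rarest are thus under-represented, while abundant organisms supply most of the erroneous singletons and occasionally a repeated false variant. The no-template control reveals none of this.

The result would not show that half the community is rare bacteria. Most singletons are likely to be slightly miscopied genes from organisms already in the catalogue, and the true rare fraction is probably much smaller. Mapping singletons to accepted variants should show many just one to three bases away. A proofreading polymerase, fewer cycles before dilution and a mock community would reduce and measure the error, and mapping independent denoised short amplicons to the catalogue would estimate how much of the community it misses.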